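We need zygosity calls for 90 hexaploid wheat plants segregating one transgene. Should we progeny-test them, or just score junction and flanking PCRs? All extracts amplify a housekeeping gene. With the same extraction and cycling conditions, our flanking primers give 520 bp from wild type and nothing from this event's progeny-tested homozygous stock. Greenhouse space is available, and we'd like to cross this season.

Poor DNA mimicking a missing allele is the usual fear, but your housekeeping reaction answers that.

Trusting a band's size among related sequences is a subtler matter, since equal-sized products are indistinguishable on a gel. In wheat, a homeolog can supply the flanking band when both target copies are interrupted, disguising homozygotes as hemizygotes. For that to happen, the primers must amplify something when their proper target is unavailable. Your homozygous stock presents exactly that condition, with its homeologs present, and the lane is empty.

Use the two PCRs and save yourself a generation. Call two-band plants hemizygous and junction-only plants homozygous, and cross this season.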